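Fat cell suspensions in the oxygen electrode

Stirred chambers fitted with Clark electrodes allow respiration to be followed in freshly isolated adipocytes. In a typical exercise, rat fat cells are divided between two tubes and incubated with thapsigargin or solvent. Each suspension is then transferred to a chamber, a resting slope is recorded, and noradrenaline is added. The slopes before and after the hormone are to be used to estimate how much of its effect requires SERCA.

This design lacks an essential reading, the respiration of the treated cells before they met the drug. Thapsigargin can lift resting oxygen uptake while leaving the stimulated rate unchanged. If that happens in the tube, the first recorded slope is already elevated, and subtracting it counts the entire elevation as inhibition. Subtracting a chamber given only thapsigargin repeats the mistake, because it assumes that drug and hormone effects add.

Make both additions in the chamber, keeping oxygen plentiful.

1. Record the untreated slope, B.
2. Add thapsigargin or solvent and record the settled slope, D.
3. Add noradrenaline and record the steepest slope, P.
4. From group means, compute the sensitive fraction as 1 − (P − B)drug / (P − B)solvent.

A smaller P − D with an intact P − B does not demonstrate dependence. A smaller P − B supports it, provided the cells remain healthy. Evidence for the resting rise comes from limited work in cultured mouse cells, so inspect D − B in each preparation. If the peaks match, use FCCP in a parallel sample to check for a respiratory ceiling.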